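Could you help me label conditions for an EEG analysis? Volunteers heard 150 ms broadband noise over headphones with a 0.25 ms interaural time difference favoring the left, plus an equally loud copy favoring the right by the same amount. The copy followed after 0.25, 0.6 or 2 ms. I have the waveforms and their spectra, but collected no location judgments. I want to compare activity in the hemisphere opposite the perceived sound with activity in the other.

Labels taken hastily from low-frequency spectra would swap the hemispheres at 0.6 ms. The left ear has a notch near 590 Hz and average phase favors neither side, suggesting "right," yet people should mostly hear left.

Compare the ears over the entire bandwidth. With delay D and interaural difference T, the left gain is 2|cos(πf(D+T))| and the right is 2|cos(πf(D−T))|.

Label 0.25 ms "right." Here D equals T, so the right ear is never weaker, and the level differences pull together toward the lag.

Label 0.6 and 2 ms "left." The stronger ear alternates across frequency, leaving little net pull. Meanwhile, the overlap itself favors the lead, plausibly because listeners emphasize rising envelopes within each cochlear band, when momentary timing tends to point to the first noise.

Before averaging the EEG, collect left-right judgments with the same headphones, especially at the two delays bracketing the reversal. These labels predict the usual side, so they cannot give you an angle or the percept on every trial.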